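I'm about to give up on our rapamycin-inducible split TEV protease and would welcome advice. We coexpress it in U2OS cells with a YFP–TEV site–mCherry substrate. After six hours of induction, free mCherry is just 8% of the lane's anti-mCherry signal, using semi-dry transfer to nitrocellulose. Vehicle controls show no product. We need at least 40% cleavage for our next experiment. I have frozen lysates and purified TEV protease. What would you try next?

Reading that as 8% cleavage could make you abandon a switch that already meets your target. Released mCherry can register much more weakly than the fusion, leaving estimates five- to tenfold low. That is known from only a narrow range of conditions, so find out whether your blot does it.

Start by splitting some vehicle lysate. Digest half with purified TEV until the precursor disappears, and mock-treat the rest. Run equal amounts beside your induced sample. Divide the digested lane's product signal by the mock lane's precursor signal to get k, then calculate cleavage as 8/(8 + 92k). If k were 0.1, you would have about 47%. If it is near 1, cleavage really is poor.

Run a duplicate blot with anti-GFP and work out the cleaved share of the YFP side. Also compare the induced and vehicle precursor bands at equal loading, since a large loss with little product gained suggests under-detection, although degradation can contribute.

Before changing any construct, measure FRET in the lysates. The fraction (mock − induced)/(mock − digested) gives you an estimate independent of transfer.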